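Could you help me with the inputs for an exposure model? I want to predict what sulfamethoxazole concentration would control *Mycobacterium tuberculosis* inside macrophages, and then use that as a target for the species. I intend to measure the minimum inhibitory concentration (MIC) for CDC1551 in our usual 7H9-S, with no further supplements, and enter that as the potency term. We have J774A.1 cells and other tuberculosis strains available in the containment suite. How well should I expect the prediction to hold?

Expect that input to risk overestimating the drug needed against intracellular CDC1551. This isolate has defective MetH, the B12-dependent methionine synthase, and vitamin B12 sharply increases its sulfamethoxazole susceptibility. Your broth has no B12, so it can mask a vulnerability that appears in macrophages.

Simply substituting an MIC measured with B12 risks the opposite error for your species target. With abundant B12, defective strains can be over a hundredfold more susceptible than intact ones, and CDC1551 is somewhat more susceptible even without it. I would proceed as follows.

1. Pair CDC1551 with a MetH-intact strain, ideally a complemented derivative if you already hold one.

2. Give each strain three drug dilution series: unchanged 7H9-S, 7H9-S with 0.3 mM B12, and 7H9-S with that B12 plus 1 mM methionine. This comparison matters most to your model.

3. Seed 10,000 cells per well and assess viability with MTT after seven days at 37°C. Exclude any condition whose drug-free wells fail to grow, because the vitamin itself may be inhibitory.

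4. Expect methionine to undo little or only part of the shift. Full rescue would suggest methionine shortage. Anything less leaves the favored explanation, folate trapped in its methylated form, unproven.

5. If B12 reduces the MIC by fourfold or more, report both numbers and sequence metH in your stock.

6. Infect J774A.1 cells with each strain in 10% fetal bovine serum. Count colonies at 0 and 72 hours, with and without 40 µg/mL sulfamethoxazole.

The B12 dose that reproduces intracellular exposure has not been established, so the supplemented MIC is not automatically the intracellular one. Run the CDC1551 model with each MIC and check both predictions against the colony counts. Set a target for the species only if the drug is also active against MetH-intact strains, and base it on them.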